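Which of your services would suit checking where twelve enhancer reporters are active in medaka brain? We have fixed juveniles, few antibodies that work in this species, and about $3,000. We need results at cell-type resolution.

I'm an AI assistant and don't offer laboratory services, but the one to request from a histology or imaging core is multiplexed HCR RNA fluorescence in situ hybridisation on cryosections. It needs no antibodies and detects reporter RNA alongside cell-type markers in individual cells. If all twelve lines use the same reporter, one probe set covers them all.

1. Check the tissue first. Fish fixed for about a day in 4% paraformaldehyde and stored in cold methanol are ideal, whereas long storage in fixative or PBS can spoil the signal. Pilot one strong line and a non-transgenic fish before ordering everything.
2. Order probes against the reporter and four to six medaka markers. Reasonable starters are elavl3 for neurons, gfap for radial glia, olig2 for the oligodendrocyte lineage, gad1b for GABAergic neurons and slc17a6 for glutamatergic neurons. Check paralogues when submitting the targets.
3. Cryoprotect heads in 30% sucrose and cut 14 to 20 µm sections from three fish per line. Embedding several heads per block and collecting alternate sections onto separate slides saves reagents.
4. Survey each line with the reporter probe and DAPI, then stain neighbouring slides for the reporter and two markers suited to the positive regions. If a line is blank in its expected cell type, stain for that marker too before calling it inactive. If both are missing, the result is inconclusive, since the RNA may have degraded or the cells may be lost or altered.
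5. Image by confocal at 40x and score overlap cell by cell. Put the reporter in far red, where autofluorescence is lowest.

As a rough budget, allow $1,500 for probes, amplifiers and buffers, $1,000 for microscope time and $500 for sectioning supplies. Get quotes, since this assumes you do the bench work, and full service will probably exceed $3,000.

If the reporter is GFP, standard anti-GFP antibodies work regardless of species. They show cell morphology and are your best fallback if the RNA has degraded. RNAscope is a good choice for paraffin material or weak transcripts, though it costs more. Spatial transcriptomics would be beyond this budget for twelve lines.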